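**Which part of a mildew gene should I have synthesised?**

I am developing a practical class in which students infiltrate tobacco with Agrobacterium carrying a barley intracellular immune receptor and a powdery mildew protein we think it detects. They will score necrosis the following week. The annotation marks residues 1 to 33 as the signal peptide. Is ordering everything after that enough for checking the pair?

**Best answer:** Buy the whole spliced coding sequence. A 33-residue signal peptide is suspiciously long, and cutting there could leave an inactive protein where keeping four more residues would give strong necrosis. Leaving it intact sometimes works, but other effectors fail that way.

Use PCR to delete 20, 26 and 33 residues, adding start codons, and include any different site a second predictor suggests. Compare these with the intact protein in one vector, with and without the receptor. Give your class a version that reliably causes receptor-dependent necrosis.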